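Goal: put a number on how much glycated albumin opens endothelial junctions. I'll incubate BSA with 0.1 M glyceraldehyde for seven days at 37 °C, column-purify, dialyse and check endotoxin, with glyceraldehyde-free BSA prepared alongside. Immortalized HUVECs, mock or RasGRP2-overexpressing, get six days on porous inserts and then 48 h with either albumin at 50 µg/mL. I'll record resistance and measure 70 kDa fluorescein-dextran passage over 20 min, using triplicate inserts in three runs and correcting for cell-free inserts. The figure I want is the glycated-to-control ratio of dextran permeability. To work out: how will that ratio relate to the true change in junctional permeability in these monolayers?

Let's follow a cell through this. It has six days to form junctions, then spends two days with glycated albumin. Could it die and leave a hole? A few holes would pass plenty of dextran, so it would not take massive death to matter. But 50 µg/mL is under 1 µM albumin, free glyceraldehyde has been removed, and endotoxin has been checked. We would expect signalling and junctional rearrangement at this modest dose, with substantial killing unlikely. A nuclear and VE-cadherin stain of the finished inserts would confirm coverage.

Next, our cell gets moved, measured and given dextran. Cooling or a medium change can briefly loosen its junctions, adding leak to both arms and pulling the ratio towards one. With warm medium and gentle addition, that should be small, and twenty minutes is little time to undo two days of remodelling.

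Now we follow the dextran. It can pass between cells or be carried through them in vesicles, and that second route would dilute a junctional change. If it carried half the baseline flux, a true tripling would read as a doubling. But cultured HUVEC junctions are fairly leaky, and fluid-phase transport over twenty minutes should be a minor share. The dextran then crosses the filter, whose resistance we remove using the cell-free inserts: 1/P(cells) = 1/P(total) − 1/P(blank).

So we should expect the corrected ratio to be a fair estimate of the true fold change in junctional permeability to a 70 kDa molecule, perhaps slightly understated. We calculate it separately for mock and RasGRP2 cells, each against its own control albumin, and report the absolute permeabilities alongside. A fall in resistance would support junctional opening, although its fold change need not match, because small ions pass through spaces that exclude dextran.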